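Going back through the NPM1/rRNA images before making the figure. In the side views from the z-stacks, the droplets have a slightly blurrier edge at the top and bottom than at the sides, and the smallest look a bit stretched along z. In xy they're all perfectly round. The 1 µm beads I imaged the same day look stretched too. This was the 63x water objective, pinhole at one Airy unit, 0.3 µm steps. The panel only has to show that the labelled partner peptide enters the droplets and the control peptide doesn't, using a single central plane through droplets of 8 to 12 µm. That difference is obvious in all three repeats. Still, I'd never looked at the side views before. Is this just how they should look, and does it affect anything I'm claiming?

Yes, that's how they should look, and it doesn't affect your claim. A confocal resolves about three times less well along z than in xy, roughly 0.6 to 0.8 µm versus 0.2 to 0.25 µm for a setup like yours. That softens the top and bottom edges, and the same blur makes up a larger fraction of a small droplet, so the smallest look most stretched. Your beads show the same thing in objects you know are spherical.

Droplets of 8 to 12 µm are more than ten times thicker than the optical section, so a central plane samples the interior cleanly. A peptide that only coated the surface would appear as a ring. There's no need to reimage or deconvolve.

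Go ahead with the figure, using partner and control images with matching acquisition settings and the same linear display range. Add a scale bar, and show an NPM1, rRNA or transmitted light channel alongside if you have one, so readers can locate the droplets in the control. State in the legend that these are single confocal planes through the droplet centres, representative of three experiments, and put the objective and pinhole setting in the methods.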